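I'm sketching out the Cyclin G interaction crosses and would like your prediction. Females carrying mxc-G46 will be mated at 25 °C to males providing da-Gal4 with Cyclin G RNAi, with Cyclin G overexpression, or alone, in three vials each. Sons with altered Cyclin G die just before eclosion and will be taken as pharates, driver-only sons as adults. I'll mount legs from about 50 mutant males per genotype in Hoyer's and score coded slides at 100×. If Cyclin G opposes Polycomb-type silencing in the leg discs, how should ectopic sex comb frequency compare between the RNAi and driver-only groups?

Let's get the direction first. The mxc gene is on the X, so sons inherit the mutant allele from their mothers and are hemizygous. Weakened Polycomb-type silencing allows Sex combs reduced to be expressed in the second and third leg discs, producing ectopic combs. If Cyclin G opposes that silencing, removing some of it should let the remaining repression work better, and adding more should make matters worse.

Now we should ask whether comparing pharates with emerged adults could create a difference. Comb teeth are specified early in pupal development and are formed and pigmented well before eclosion. A male dying just before emergence therefore has the combs he would have had as an adult. With the pupal cuticle removed and legs cleared in Hoyer's, they should be readily visible at 100×. To mimic strong suppression we would have to overlook a large share of dark, distinctive teeth, which is unlikely, and the normal first-leg combs confirm that each specimen is mature enough.

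There is also a possible survival filter, since the most affected driver-only males might fail to emerge. That would require substantial pupal death linked to comb phenotype, which a look at the remaining pupal cases would reveal. It would also lower the control frequency, making suppression by RNAi harder to see rather than creating it. The overexpression group provides a further check, because it is also scored as pharates but should move in the opposite direction.

We should therefore expect a lower frequency of ectopic sex combs in RNAi males than in driver-only males, probably with fewer teeth per affected leg, and a higher frequency with overexpression if the baseline leaves room. The hypothesis doesn't fix the size of the drop, but scoring late pharates should not change its direction.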